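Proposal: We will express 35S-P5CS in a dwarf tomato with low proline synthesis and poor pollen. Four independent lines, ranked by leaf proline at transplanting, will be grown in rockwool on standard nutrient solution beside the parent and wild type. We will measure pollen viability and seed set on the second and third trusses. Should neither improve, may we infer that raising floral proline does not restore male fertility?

Review: The conclusion names a quantity that is never measured. An earlier reading from elsewhere in the organism stands in for it, and such a proxy fails if the activity behind it declines with development. "It didn't help" then becomes indistinguishable from "it wasn't there".

Leaves at transplanting may be just such a proxy for the trusses. In proline-deficient Arabidopsis, 35S-P5CS can perform well until flowering and then apparently go silent. I don't know that tomato behaves this way, but if so, you could abandon a correct hypothesis, or reject all four lines as faulty.

Measure transgene RNA and free proline in buds from the scored trusses, with at least three samples per group. If both remain high, your inference holds for whole flowers, although the proline may not reach the pollen.

If they fall, try mild salt before giving up the lines. In Arabidopsis, 100 mM NaCl twice weekly from the onset of flowering can restore floral proline without apparent further damage to pollen. The evidence is narrow and the cause unknown, so treat that as a starting dose. Run each genotype with and without it, examine flowers formed under treatment, and reduce it if wild-type pollen suffers. Accept a negative result only where salted transgenics hold clearly more proline than the salted parent and approach unstressed wild type.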